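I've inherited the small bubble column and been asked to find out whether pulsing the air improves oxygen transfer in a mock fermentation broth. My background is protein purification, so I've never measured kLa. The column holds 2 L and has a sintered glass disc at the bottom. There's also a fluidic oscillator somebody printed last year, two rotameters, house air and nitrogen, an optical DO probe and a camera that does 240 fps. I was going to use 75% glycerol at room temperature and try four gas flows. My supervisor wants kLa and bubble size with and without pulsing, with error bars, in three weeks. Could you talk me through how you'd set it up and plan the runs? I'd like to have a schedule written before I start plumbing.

Use dynamic gassing out: strip with nitrogen to below 10% DO, switch to air and log to 90%. The slope of ln(100 − DO%) against time, between 20 and 80%, is −kLa.

Feed both gases through a selector valve, with an oscillator bypass. Oscillators usually need far more flow than the disc, so add a bleed and match delivered flows at the column outlet. Try 0.2, 0.5, 1 and 2 L/min, with the probe at mid-height, angled to shed bubbles.

In week one, plumb, leak-test, confirm oscillation and practise in water. Calibrate in nitrogen-sparged and air-saturated glycerol, and time the probe's response there. Its time constant should be under a fifth of 1/kLa, or you'll need to fit the lag.

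In week two, run all eight conditions on Monday, Wednesday and Friday, allowing up to an hour each. Start each day with a washed, dried disc and column, and finish all steady runs, including their nitrogen strips, before any pulsing reaches the disc. In viscous liquids, pulsing can leave later steady bubbles smaller, possibly until the disc is dried, so alternating could understate the benefit.

Randomise flows within each mode, and repeat the first steady run before pulsing to check drift. Precede every run with the same brief, steady high-flow purge. Hold temperature within 1 °C and use one covered batch, because viscosity is sensitive to heat and water. Film each run backlit through a flat-sided water jacket, with a scale in the focal plane.

Keep week three for repeats and analysis. Size about 500 bubbles per run, and report kLa and Sauter diameter with standard deviations across days.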